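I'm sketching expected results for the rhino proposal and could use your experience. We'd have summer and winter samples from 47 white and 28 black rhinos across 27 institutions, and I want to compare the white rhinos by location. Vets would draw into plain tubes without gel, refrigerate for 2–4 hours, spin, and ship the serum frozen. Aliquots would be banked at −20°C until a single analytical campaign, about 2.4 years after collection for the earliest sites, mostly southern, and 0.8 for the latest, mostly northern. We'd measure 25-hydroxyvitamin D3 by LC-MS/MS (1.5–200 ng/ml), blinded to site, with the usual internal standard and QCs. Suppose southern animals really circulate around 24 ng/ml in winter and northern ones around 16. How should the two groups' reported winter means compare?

The reported means should be about 24 ng/ml in the south and 16 in the north, a ratio near 1.5, give or take sampling error.

Storage time does track location, so could the extra 1.6 years erode the southern values? Erasing the gap would require an additional loss of a third, and 25-hydroxyvitamin D3, bound to its carrier protein, is stable for years in serum at −20°C. Even a 5% loss would leave 22.8 against 16. A few hours of refrigeration before spinning is harmless, and both concentrations sit well within your assay range. I'd put an expected winter difference of about 8 ng/ml in the proposal.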